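Where do you look when a signal is weaker than you hoped? A lipid chemist might try the waste bottle. Shake a tissue extract with hexane and watery methanol, and unwanted fat enters the hexane. So do some of the ceramides you wanted, while phospholipids stay behind. A cleanup removes whatever behaves like the contaminant, including part of your target.

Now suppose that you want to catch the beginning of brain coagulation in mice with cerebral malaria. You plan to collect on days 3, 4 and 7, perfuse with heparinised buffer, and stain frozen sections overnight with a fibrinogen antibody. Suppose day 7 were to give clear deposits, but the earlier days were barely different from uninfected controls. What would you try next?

Before reaching for a brighter stain, ask what you threw away, and whether any of your target behaves like it. Your unwanted fat is plasma fibrinogen, and your hexane is the perfusion buffer. Lodged thrombi stay, like phospholipids. But the earliest coagula in this model move with the blood and soon dissolve, so they probably leave with it. Accept those faint slides and you could date onset several days late.

The chemist can correct for loss with an internal standard. You have no such standard for a passing clot, so your next readout must avoid perfusion altogether. Leave out the heparin. Inject fluorescent fibrinogen two days and one day beforehand, label the plasma with Evans blue, and watch through thinned skull with a two-photon microscope for 15–45 minutes. Do this on day 3, with uninfected controls, and count bright moving aggregates as well as stationary ones. Then perfuse and stain those very brains. If histology is missing the first stage, your recordings should show coagula that the sections lack, and you should move your sampling earlier.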